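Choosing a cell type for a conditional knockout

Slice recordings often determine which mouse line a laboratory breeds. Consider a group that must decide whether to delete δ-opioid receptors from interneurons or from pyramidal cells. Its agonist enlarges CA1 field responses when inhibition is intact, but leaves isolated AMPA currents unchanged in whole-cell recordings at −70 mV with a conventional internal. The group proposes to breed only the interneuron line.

This choice is sound only if the whole-cell experiment could have detected a direct effect. Without added spermine, dialysis can strip calcium-permeable AMPA receptors of their polyamine block, roughly doubling EPSCs before any drug arrives. Enhancement by δ agonists or tianeptine, which is attributed to relief of that block, is then occluded.

Before breeding, repeat the recordings with 100 µM spermine in the pipette and with GABA-A and NMDA antagonists in the bath. Confirm that amplitudes 10–15 minutes after break-in match those of the first 30 seconds. Apply the agonist to an unpotentiated pathway for 10–20 minutes. Because the phenomenon has not been seen uniformly across laboratories, include interleaved spermine-free cells.

Repeat the field recordings with and without GABA-A blockade as well. Enhancement that survives blockade, and that 0.5 mM pipette GDP-βS prevents in patched cells, argues for including the pyramidal line. Enhancement found only with inhibition intact supports the original proposal. This comparison matters especially for µ agonists, some of which show only disinhibition despite undisturbed polyamines.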